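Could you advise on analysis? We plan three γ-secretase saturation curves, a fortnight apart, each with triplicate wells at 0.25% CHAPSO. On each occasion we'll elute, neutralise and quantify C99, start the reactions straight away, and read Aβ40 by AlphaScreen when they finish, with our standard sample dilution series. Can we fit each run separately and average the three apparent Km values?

A study spread over a month makes me ask whether any ingredient grows older along the way. Stored proteins can keep changing, so later runs may differ systematically from early ones. With one frozen batch of C99, low-substrate signals can become scattered or stepped despite a healthy plateau, probably through aggregation, and averaging would not remove that bias.

But this requires time in storage, and your C99 has none. It goes from column to reaction on each occasion, so it is as young in the last run as in the first.

Keep your schedule and analyse as you propose. Fit each run to v = Vmax[S]/(Km + [S]), treating the wells as technical replicates. Report the mean apparent Km for Aβ40 and its standard deviation, with n = 3.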